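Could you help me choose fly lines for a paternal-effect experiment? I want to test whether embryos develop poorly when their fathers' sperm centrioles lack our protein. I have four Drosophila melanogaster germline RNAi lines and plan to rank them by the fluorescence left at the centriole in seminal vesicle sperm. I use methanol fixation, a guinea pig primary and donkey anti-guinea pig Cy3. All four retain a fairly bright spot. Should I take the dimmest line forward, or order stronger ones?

The brightness of each spot is the sum of antibody bound through your target and antibody bound for any other reason. In mature fly sperm, the second contribution matters, because most tested goat and donkey IgG conjugates attach at or beside the centriole without a primary. A successful knockdown could therefore look like a failure. Repair the measurement before choosing a line.

1. Replace the donkey reagent. This matters most. Use an anti-guinea pig secondary that is itself chicken IgY or an alpaca VHH nanobody. Another dye or a goat version will probably give the same spot.
2. Prepare fixed, BSA-blocked seminal vesicle squashes from every line and from control males. Give each genotype three treatments: your primary, matched nonimmune guinea pig IgG, and no primary. The nonimmune slide is needed because your primary is also mammalian IgG and might stick.
3. Wash, then incubate with the new secondary overnight at 4 °C. Give three five-minute washes in PBS with 0.1% Triton X-100 and three in PBS. Counterstain DNA and mount.
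4. Image everything with the same settings, and settle on a reagent and dilution that leave the nuclear base empty in the controls. Judge this on mature sperm. Spermatocytes and early spermatids can be blank even with an unsuitable secondary.
5. Confirm that the signal in normal sperm is real, using sperm known to lack the protein or a fluorescently tagged version. Poc1B-GFP will locate the centriole, but overlap proves little, since the false signal partly overlaps it too.
6. Only then rank the lines by background-subtracted intensity relative to control males, and cross the most depleted. If normal sperm have no specific signal, this stain cannot rank them.

The support for IgY and VHH is qualitative and covers few conjugates, so rely on your own blanks. The binding mechanism is unknown, so do not count on serum blocking, shorter incubations or Fab fragments to rescue the present protocol.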